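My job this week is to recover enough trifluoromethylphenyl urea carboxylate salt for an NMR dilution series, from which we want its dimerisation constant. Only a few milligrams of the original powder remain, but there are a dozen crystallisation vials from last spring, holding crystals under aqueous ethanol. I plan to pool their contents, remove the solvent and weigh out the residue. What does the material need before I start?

It needs identifying, and before I pool anything. Drying to constant weight would only help if the compound were unchanged. Weeks in aqueous ethanol convert the aryl CF₃ of such a salt to COOH, so thoroughly that the parent anion can be undetectable in the liquor. My own bet is hydrolysis, though the decision does not hang on that. A product with an extra carboxyl group could give a perfectly smooth dilution curve, and I would report its constant under the wrong name.

I will keep the vials separate and take some liquor and a washed crystal from each. A speck of the original powder will be my reference for high-resolution negative electrospray spectra. The warning sign is a new ion 23.998 Da beneath the parent. I need both phases, since a clean result for one does not clear the other.

Only fractions that retain CF₃ and pass a purity check will be pooled, and I will dissolve them on the day of the measurements. If that leaves too little, I will make a fresh batch.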